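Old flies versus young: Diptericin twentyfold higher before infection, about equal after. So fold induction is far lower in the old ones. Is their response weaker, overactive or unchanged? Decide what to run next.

My best reading is that the old flies are overactive at baseline, with unchanged Diptericin output at the time you sampled. The lower fold induction follows from a twentyfold larger denominator, so it isn't evidence of a weaker response. Plot expression relative to the reference gene for all four groups, without normalizing each age to its own baseline.

Equal Diptericin doesn't rule out overactivation, since it can level off after a strong infection while Attacin D still shows excess Imd activity. One time point can also hide a slower rise or delayed shutoff, and live bacteria may grow differently in old flies. I'd therefore run a time course with a fixed, nonreplicating stimulus next.

- Compare flies aged about one week and five weeks, of the same sex and genotype, on the same day.
- Inject about 50 nl of heat-killed E. coli or Ecc15, at a dose that is submaximal in young flies, alongside PBS and untouched controls.
- Collect at 0, 3, 6, 12, 24 and 48 hours, with three or four pools of five to ten flies each.
- Measure Diptericin, Attacin A, Attacin D and Drosomycin against two reference genes, since these can shift with age. Attacin D's advantage varies between labs and stimuli, so check which transcripts exceed wild type in a young pirk mutant, which lacks an Imd inhibitor. Test the age by treatment interaction over time, alongside the expression levels themselves.

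A slower rise or lower peak would mean weaker induction. A higher peak or longer tail would mean an overactive response or poor shutoff. If the curves overlap once induced, only the baseline has changed.

In parallel, infect with live Ecc15, plate individual flies at 0, 6 and 24 hours, and follow survival, because equal transcript levels don't guarantee equal protection. Higher loads in old flies would indicate poorer resistance, while more deaths at equal loads would suggest poorer tolerance.

The high baseline most likely reflects increased gut bacteria and a leaky gut. Check a few old flies individually, ideally after a blue dye Smurf assay, since a handful near death can dominate a pool. If the elevation is widespread, age a cohort germ-free or on antibiotics to see whether it depends on microbes.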